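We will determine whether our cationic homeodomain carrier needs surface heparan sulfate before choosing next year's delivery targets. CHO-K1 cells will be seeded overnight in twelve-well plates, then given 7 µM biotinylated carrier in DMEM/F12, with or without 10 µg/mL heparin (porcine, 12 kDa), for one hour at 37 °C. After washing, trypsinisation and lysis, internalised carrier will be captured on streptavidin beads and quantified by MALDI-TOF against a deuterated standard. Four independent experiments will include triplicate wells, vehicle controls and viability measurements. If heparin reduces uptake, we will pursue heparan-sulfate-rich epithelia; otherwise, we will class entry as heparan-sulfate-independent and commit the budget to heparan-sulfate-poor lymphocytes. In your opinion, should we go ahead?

Carrier stuck to the cell surface could masquerade as uptake, but washing and trypsinisation should remove or cleave most of it, and mass spectrometry distinguishes intact carrier from fragments. The deuterated standard corrects for variable ionisation, while viability measurements address toxicity. The measurement itself therefore looks reasonable.

None of those safeguards shows whether there is enough heparin to compete. At 12 kDa, 10 µg/mL is roughly 0.8 µM, against 7 µM carrier, or about eight carrier molecules per chain. Heparin works by binding the carrier in solution, so its capacity matters however tight the binding is. A chain of about twenty disaccharides might hold, as a rough estimate, two to four homeodomains, leaving around half to three quarters of the carrier free. If uptake is near saturation at those concentrations, it could barely change even though entry depends entirely on heparan sulfate. All four experiments would then agree, and the budget would go to lymphocytes that the carrier enters poorly.

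Raising the heparin dose would address that shortfall but leave the opposite result ambiguous. Heparin is so strongly anionic that it can mask the positive charges needed for entry through chondroitin sulfate, other surface glycans or lipids. Reduced uptake would therefore show that heparin interferes with the carrier, without establishing a need for cellular heparan sulfate. Removing heparan sulfate from the cells avoids both difficulties.

The risk of a false verdict of independence is substantial: the molar imbalance is clear, although its effect on uptake is uncertain. Make one change before committing the budget, and base the decision on the same uptake assay in CHO-K1 versus their heparan-sulfate-deficient derivative, pgsD-677. A marked loss in the mutant would support pursuing epithelia, while preserved uptake would give reasonable confidence that heparan sulfate is dispensable.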